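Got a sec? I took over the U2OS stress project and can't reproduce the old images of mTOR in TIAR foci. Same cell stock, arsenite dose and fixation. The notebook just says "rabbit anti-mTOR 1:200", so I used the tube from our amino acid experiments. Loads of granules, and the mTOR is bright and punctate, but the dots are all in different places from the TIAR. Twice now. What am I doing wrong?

My best bet is that you're using a different antibody. Yours is probably Cell Signaling 7C10, which shows lysosomal mTOR and would give exactly those bright dots away from TIAR. Granule staining takes a different one, such as Santa Cruz sc-1549-R, and both fit "rabbit anti-mTOR". The difference may be epitope accessibility, though cross-reactivity isn't excluded. Your stress treatment is clearly working.

Check the tube's clone and lot, then track down the original through order records, image metadata, old freezer boxes or your predecessor. As both are rabbit, stain parallel coverslips, with and without arsenite, pairing each with TIAR and with LAMP1 or LAMP2. If yours follows lysosomes and the old one follows TIAR, you've explained the discrepancy.

If the antibody turns out to be the same, look at permeabilisation, which affects which pools you see. Compare 0.1% Triton for five minutes with 0.1% saponin, kept in the antibody buffers. The old images could also contain TIAR bleed-through or secondary cross-reaction, so recreate that panel and its settings without the mTOR primary. Any granules remaining in the mTOR channel are artefacts.

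Before building on the old result, check that the granule signal falls with mTOR knockdown, scoring cells that still form granules. If the original antibody is gone and you can't get sc-1549-R, screen ones against other mTOR epitopes, plus raptor. If granules contain raptor but show no mTOR, suspect the antibody. Your images and the old ones may both be right, each showing a different pool.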